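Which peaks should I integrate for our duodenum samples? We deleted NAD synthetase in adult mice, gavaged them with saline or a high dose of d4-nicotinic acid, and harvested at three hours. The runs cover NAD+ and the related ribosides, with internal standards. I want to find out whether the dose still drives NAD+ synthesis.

Most people integrate only deuterated NAD+, but that can miss your whole effect. BST1 can swap the labeled base of nicotinic acid riboside for endogenous nicotinamide, bypassing the synthetase and leaving the product unlabeled.

Integrate M+0 through M+4, correct for natural abundance, and convert to amounts per tissue mass. Calculate dosed minus saline means for total and M+0 NAD+, with confidence intervals. A higher total shows that the pool expanded. If M+0 explains that gain, and labeled nicotinic acid riboside and unlabeled nicotinamide riboside both increase, exchange is the likely route.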